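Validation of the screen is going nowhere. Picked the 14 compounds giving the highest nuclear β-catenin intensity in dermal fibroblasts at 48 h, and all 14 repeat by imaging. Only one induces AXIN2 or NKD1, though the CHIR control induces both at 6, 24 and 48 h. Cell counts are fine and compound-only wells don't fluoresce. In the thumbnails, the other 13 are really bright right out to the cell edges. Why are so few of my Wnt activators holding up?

Your screen has probably selected for brighter cells rather than Wnt activation. Nuclear intensity rises whenever the whole cell brightens, and that repeats just as faithfully as a real hit. With CHIR working throughout, I would believe the qPCR.

- Most likely, the 13 increase β-catenin generally, including the membrane pool above and below the nucleus, through altered adhesion or turnover. TGFβ can also raise β-catenin throughout a fibroblast without activating Wnt transcription, though not in every system, so check whether any hits mimic it by staining for phospho-SMAD2. Confocal sections and a blot of cytosolic versus membrane fractions will show where the β-catenin sits.
- Cells may be smaller or thicker, which normal counts wouldn't reveal. Compare cell area and integrated intensity.
- Treatment may raise nonspecific staining or cellular autofluorescence, which cell-free wells would miss. Check treated cells without primary antibody.

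Start with the images you already have. Calculate the background-subtracted ratio of nucleus to perinuclear ring per cell for all 14, DMSO and CHIR, which cancels a proportional rise across the cell. I expect your one good compound to sit with CHIR and the others near or below DMSO.

If so, rerank the entire screen by that ratio, normalised per plate, because real activators with modest brightness may lie below your original cutoff. Should the ratio fail to separate your controls, use AXIN2 qPCR or a TCF reporter on a broader shortlist. Don't rely on "active" β-catenin, LEF1 or TCF7 for confirmation, since they can rise without activation too.

Test new candidates at three doses at 6 and 24 hours, and take your confirmed hit forward with a dose response and β-catenin knockdown.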